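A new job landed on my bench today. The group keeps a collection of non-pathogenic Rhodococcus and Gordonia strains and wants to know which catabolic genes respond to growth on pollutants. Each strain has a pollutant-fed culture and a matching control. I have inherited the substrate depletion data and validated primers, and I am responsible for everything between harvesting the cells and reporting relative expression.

Lysis is the decision I must get right. My instinct with waxy cells is force, but steel beads rarely deliver undamaged RNA from these genera. A quick, weak lysozyme treatment can fail too, whereas a heavy dose is dependable. So each drained pellet, roughly 10 mg, gets 100 µL at 40 mg/mL and sixty minutes at 37 °C, with no SDS. Then I'll use a silica kit, starting with its lysis buffer, because TRIzol would probably waste the digest. I'll inspect the first extracts on a gel before committing the rest.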